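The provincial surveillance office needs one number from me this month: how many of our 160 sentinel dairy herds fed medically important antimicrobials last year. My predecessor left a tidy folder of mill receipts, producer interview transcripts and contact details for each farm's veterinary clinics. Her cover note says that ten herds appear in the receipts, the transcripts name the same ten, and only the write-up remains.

I notice that nothing here shows what the clinics sold. My instinct was that the interviews would cover that, but a vet's premix skips the mill and can also slip a producer's mind. Ten is therefore my floor. There could be nearly as many again, though only local records can tell me.

I will ask every clinic for prescriptions and sales, pair each prescription with its purchase, and set unfilled ones aside. Then I will count herds with a purchase or reported use in any source. If the deadline comes first, I will submit "at least ten" and explain why.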